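A mutation seldom removes only the activity it was designed to remove.

Replacing every aromatic residue in the disordered segments of the protein TDP43 stops droplet formation and impairs RNA splicing. Droplets seem essential, but two of those residues support splicing independently. Changing only the phenylalanines stops droplets and largely spares splicing.

In the bacterially made enzyme AMPK, replacing one cysteine also removes a phosphate that stabilises a drug pocket, possibly because cysteine oxidation drives self-phosphorylation. A working enzyme can then seem unresponsive to drugs. Both mutants carry an unplanned second loss.

**Exercise**

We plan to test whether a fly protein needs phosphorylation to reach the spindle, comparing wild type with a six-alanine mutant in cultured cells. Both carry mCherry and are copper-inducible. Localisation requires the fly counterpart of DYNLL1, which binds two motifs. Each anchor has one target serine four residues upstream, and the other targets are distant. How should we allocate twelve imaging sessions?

**Solution**

Two edits adjoin binding motifs, and a second loss there would be blamed on the first. Weaker binding could masquerade as a need for phosphate, however often we replicated it.

In human 53BP1, replacing a serine five residues before an anchor weakens DYNLL1 binding, probably directly, and compounds a mutation in the second motif. Suspect this in flies. Protect each anchor, at least five upstream residues and a short downstream margin. In every session, image the parent, the four-site distant mutant, each flanking mutant, their double and an anchor-disabled control. Check binding for all six by co-immunoprecipitation.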